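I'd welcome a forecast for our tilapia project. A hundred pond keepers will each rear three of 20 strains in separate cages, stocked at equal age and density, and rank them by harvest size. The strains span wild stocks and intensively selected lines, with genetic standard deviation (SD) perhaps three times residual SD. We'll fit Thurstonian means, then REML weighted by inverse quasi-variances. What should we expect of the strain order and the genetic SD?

Most people would ask whether big strains will steal feed from small ones, but your separate cages prevent that.

The detail I'd pursue is that widely separated things are being compared by order alone. The evidence for the size of a gap is then the frequency of surprises. When surprises are too rare to turn up in the sample, the outermost entries have almost unlimited uncertainty. Any later step that trusts entries according to their precision will be listening mainly to the middle.

Each of your strains appears in 15 ponds. The best selected line may win in all 15, leaving it with no finite estimate, and the slowest wild stock may lose as consistently. Near-perfect records will carry very little weight. I'd therefore expect a broadly correct order, but suspect that the SD will be too small, leading you to understate what keepers could gain by changing strain.

For rankings analysed in two stages, the trouble starts at a genetic SD of around twice the residual SD. About 30 replicates per entry generally serve below that, and more than 100 may be required above it. These guides come from idealised variety trials, so check them for your ponds. Generate harvest sizes at ratios of two, three and four, with 15, 30, 100 and 150 ponds per strain. Turn them into ranks, run the complete analysis, and record the shortfall and the failed fits. Recruit to a level that recovers the SD you put in. If that is unaffordable, retain all 20 strains and publish their order without an SD.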